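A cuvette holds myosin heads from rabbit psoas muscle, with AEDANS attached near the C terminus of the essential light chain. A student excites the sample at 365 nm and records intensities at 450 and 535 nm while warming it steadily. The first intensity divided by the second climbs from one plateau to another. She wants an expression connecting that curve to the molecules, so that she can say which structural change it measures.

Suppose a fraction f of the chains is free. Let F and B be the intensities of equal amounts of free and bound chain. Emission adds, so the ratio is

L = [(1 − f)B450 + fF450]/[(1 − f)B535 + fF535].

Differentiating gives

dL/df = (F450 × B535 − B450 × F535)/[(1 − f)B535 + fF535]².

The denominator is positive, so release raises L exactly when F450/F535 exceeds B450/B535. Reading every rise as burial silently assumes that this never happens. However, the free chain makes its own environment for AEDANS and can peak several nanometres bluer.

The student must therefore measure F and B on unheated samples, particularly as existing evidence for their order is scant. Equal ratios make the derivative zero, so release alone would give no step. She should also heat the free chain to verify that its ratio holds steady.

If that ratio is higher and steady, the climb most likely marks release accompanying regulatory-domain melting. Gels of soluble protein and calorimetry can test this assignment, although they cannot order the two events.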